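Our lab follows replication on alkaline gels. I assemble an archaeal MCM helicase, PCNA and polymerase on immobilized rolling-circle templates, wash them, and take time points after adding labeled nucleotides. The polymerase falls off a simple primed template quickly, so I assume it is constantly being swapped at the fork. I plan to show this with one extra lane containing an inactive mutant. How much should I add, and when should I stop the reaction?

One lane cannot settle this at any dose. A helicase can retain a polymerase that leaves bare DNA quickly. Your mutant might also stabilize MCM without evicting anything, giving longer products. Whether your proteins interact this way needs checking.

Run parallel time courses with no free polymerase, active polymerase and mutant. Match the two concentrations, titrate up to saturation, and make sure the mutant also lacks exonuclease activity. Then compare product lengths at each time.

If both proteins lengthen products equally, suspect noncatalytic stabilization, and test whether the mutant extends unwinding by MCM alone. If mutant reactions grow normally and stop near the washed control's final length, while active enzyme carries on, replacement probably follows spontaneous dissociation. Products that stop well short of the washed control support displacement, although a gel hides pauses and cannot show whether it happened during synthesis.

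Confirm that excess mutant inhibits a reaction containing free active enzyme. Finally, assemble with mutant and supply active polymerase. Failure to rescue synthesis argues against exchange.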